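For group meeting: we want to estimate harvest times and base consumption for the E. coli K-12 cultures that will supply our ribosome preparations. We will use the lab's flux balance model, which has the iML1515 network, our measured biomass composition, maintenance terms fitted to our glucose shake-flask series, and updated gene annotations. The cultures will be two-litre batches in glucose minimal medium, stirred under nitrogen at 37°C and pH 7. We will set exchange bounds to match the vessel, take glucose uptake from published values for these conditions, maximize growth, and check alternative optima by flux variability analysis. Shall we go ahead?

Under nitrogen these cells will ferment, whereas our maintenance terms came from shake flasks, where they were presumably respiring. Closing oxygen exchange should give us mixed-acid fermentation, which iML1515 represents, and the published uptake rate already suits those conditions. Our biomass composition may shift somewhat, and the annotations could alter a few routes, but neither seems likely to dominate the error.

The maintenance fit is more troubling. Our flask data could be explained equally well by efficient respiration with high maintenance or by less efficient respiration with low maintenance. The fitted terms therefore absorb any error in the assumed ATP yield from oxygen. We would carry that error into cultures making only about three ATP per glucose, where ATP largely sets growth. We suspect the model would predict growth that is too slow, though we cannot be sure of the direction, and labs report mixed results on whether aerobically fitted maintenance carries over to fermentation. For a fiftyfold expansion, predicting 0.3 per hour when the truth is 0.4 means harvesting at thirteen hours instead of ten, possibly after glucose has run out and ribosomes have begun to hibernate.

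Flux variability analysis would not warn us, because every alternative optimum shares the same maintenance assumptions. It can show how base demand depends on the product mix, including whether formate is excreted or converted to gas. Even a correct total for base would offer little reassurance about timing, since fermenting the same glucose produces similar amounts of acid across quite different growth rates.

We should run the model for provisional planning, but use the first two-litre batch to calibrate it before fixing a schedule. We will follow optical density, glucose and base addition, harvest on measured mid-exponential density, and adjust growth-associated maintenance to match the observed yield at the measured uptake. If that batch grows normally, it can still supply ribosomes.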